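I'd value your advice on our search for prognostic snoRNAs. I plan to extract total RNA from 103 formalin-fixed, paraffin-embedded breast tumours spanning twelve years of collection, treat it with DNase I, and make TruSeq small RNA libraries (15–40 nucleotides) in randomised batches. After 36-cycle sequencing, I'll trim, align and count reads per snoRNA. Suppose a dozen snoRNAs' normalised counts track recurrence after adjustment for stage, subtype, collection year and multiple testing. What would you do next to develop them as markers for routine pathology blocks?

I'd turn the dozen into a fixed score, move it to a simple assay that works on blocks, and test it in an independent set of patients.

My first thought is about what you are counting. Full-length snoRNAs are mostly 60–300 nucleotides, so your libraries contain fragments, and some could have been made by fixation or storage. Would that undermine the markers? Breakdown would have to differ between patients who did and didn't recur for some reason unrelated to their tumours. Block age is the obvious route, and you have adjusted for collection year, as well as randomising the library batches. Fixation can't anticipate recurrence, so the remaining variation should mostly add noise. Besides, the eventual test will use the same kind of material. A fragment that forms reproducibly in a block and predicts outcome is a perfectly usable marker, so I wouldn't hold things up to establish its origin.

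For the assay, I'd look at where the reads pile up within each snoRNA and target those exact sequences, using stem-loop RT-qPCR or a small targeted sequencing panel. Choose a few stable small RNAs from your data as references, and confirm that the new measurements agree with the sequencing. Then establish minimum RNA input, minimum tumour content and repeatability across sections, operators and laboratories.

For the score, I'd use penalised Cox regression on time to recurrence. With 103 patients you will have a limited number of events, so expect the effects to shrink on validation, and repeat the marker selection inside any cross-validation. Fix the weights and cut-off before looking at new outcomes.

Finally, run it blind on blocks from another hospital, with enough recurrences to give useful precision. The deciding question is whether it improves prediction beyond stage, grade, subtype and existing tests enough to change someone's treatment.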